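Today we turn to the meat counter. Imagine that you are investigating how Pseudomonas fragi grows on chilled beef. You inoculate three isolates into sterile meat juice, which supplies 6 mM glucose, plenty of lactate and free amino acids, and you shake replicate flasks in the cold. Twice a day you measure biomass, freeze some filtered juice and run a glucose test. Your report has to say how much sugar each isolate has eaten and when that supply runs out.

You will be tempted to point to the day the glucose test reads zero. But ask what that test recognizes. Given air, these bacteria can turn glucose into gluconate and leave it in the juice. The test goes blank, yet all six carbons are still there, and the cells can come back for them once glucose is scarce. So the habit I want you to form is to measure gluconate as well and add it in.

Could you just search the genome for glucose dehydrogenase? No. Burkholderia with no such gene assigned can pile up anywhere from about a third to nine tenths of its glucose as gluconate, differing even between colony variants. The basis for those figures is slim, and you cannot borrow them for meat juice.

Here is what you do. First, gather uninoculated juice and filtrates from early growth into stationary phase, sampling more often as glucose gets low. Each isolate may peak at its own time, and an endpoint can miss the whole episode.

Second, quantify both compounds in the same tubes, by separate enzyme assays or by proton NMR with an internal standard. Look for 2-ketogluconate too.

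Third, add the three concentrations and call the total S. Sugar carbon consumed is 6 × [S(0) − S(t)] millimoles per litre. Suppose your starting pool of 6 mM becomes 0.5 mM glucose and 4 mM gluconate. Over ninety percent of the glucose is gone, but only 9 of the 36 millimoles of carbon per litre have been consumed. That is a quarter.

Fourth, graph each compound and the total against growth. Consumption shows when the total drops beyond your replicate scatter, and the sugar is finished when the total is gone.

Finally, ask whether the biomass makes sense, counting lactate and amino acids as food and allowing for respiration and secreted products.

And if glucose is all you can measure? Then label your graph "glucose remaining", and make no claim about who ate most or when the sugar ran out.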